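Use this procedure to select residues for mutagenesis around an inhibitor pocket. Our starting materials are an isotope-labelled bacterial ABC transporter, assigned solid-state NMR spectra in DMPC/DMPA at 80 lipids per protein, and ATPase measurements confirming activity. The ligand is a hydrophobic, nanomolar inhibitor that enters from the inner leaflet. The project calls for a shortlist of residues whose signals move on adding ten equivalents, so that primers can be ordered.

1. Establish inhibition before ranking any shifts. Ten equivalents may do almost nothing in DMPC/DMPA, where compounds taking this route can need about 30 times the dose required in native-like lipids. Pocket residues could then appear unaffected, and the shortlist would reflect noise.

2. Prepare the transporter in POPE/POPG (4:1) as well as DMPC/DMPA, keeping 80 lipids per protein. This comparison matters most, because the size of the lipid effect is poorly established and must be checked for each system.

3. Measure ATPase activity from one to at least 300 equivalents in both. A series ending at 100 may miss the response. Preincubate for one hour at room temperature and use separate solvent controls, so that differences in basal rate do not distort the comparison.

4. Calculate the maximum drug mole fraction as R/(R + 80), where R is the number of equivalents. Ten gives 11% and 300 gives 79%. Shifts at the higher loading could come from aggregation or membrane disruption and would be poor guides to mutagenesis.

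5. If sensitivity differs, examine penetration, which is a plausible but unproven cause. Hydrate protein-free vesicles in heavy water with about one drug per five lipids, and acquire proton magic-angle-spinning NOESY spectra with 50 to 400 ms mixing. Weaker contacts with acyl chains support reduced entry, although motion also changes intensities.

6. Make the mapping sample in the mixture inhibited at a low dose, using that exact ratio. Confirm that basal activity and the overall fingerprint survive the change. Matching fingerprints alone cannot show equal drug sensitivity.

7. Acquire a new ligand-free spectrum in the chosen lipids. Using the old reference could put residues that respond only to lipid on the shortlist.

8. Rank shifts against this matched reference, then order primers. Treat the residues as candidates, since binding can also move distant signals.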